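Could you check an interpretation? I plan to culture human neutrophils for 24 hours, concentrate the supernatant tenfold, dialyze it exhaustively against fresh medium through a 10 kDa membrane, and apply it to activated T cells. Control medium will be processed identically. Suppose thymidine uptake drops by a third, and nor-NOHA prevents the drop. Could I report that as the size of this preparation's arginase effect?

Yes, although an early harvest made me pause. When cells release two opposing activities, the faster can conceal the slower, and a comparison with control shows only their balance. Neutrophils release a T cell stimulant within minutes, whereas their arginase needs about 48 to 72 hours of conditioning to prevail. Untreated 24-hour supernatant can therefore increase division despite plentiful enzyme.

For that to happen, the stimulant must reach the T cells. It is small enough to pass a 3 kDa filter, so your dialysis washes it out while retaining arginase. Go ahead with the ordinary comparison against processed medium and the usual inhibitor-only control. Report the drop as the arginase-dependent suppression produced by your concentrated, dialyzed preparation.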